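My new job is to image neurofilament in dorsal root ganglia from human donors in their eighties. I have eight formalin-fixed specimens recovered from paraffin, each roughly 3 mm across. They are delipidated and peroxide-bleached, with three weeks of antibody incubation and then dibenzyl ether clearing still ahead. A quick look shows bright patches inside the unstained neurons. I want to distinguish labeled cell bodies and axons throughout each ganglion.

That looks like lipofuscin, so copper goes in now. Saving it until after staining, as I would with sections, would suppress neurofilament signal in these cleared ganglia, and the quenching will outlast my incubations anyway.

I'll use 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, for three hours under foil. PBS washes follow for one hour, another hour, and overnight.

Since other groups' experience is uneven, I'll first split one ganglion into treated and untreated pieces, with no-primary controls. Imaged identically, they should show copper lowering background while background-subtracted labeling holds.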